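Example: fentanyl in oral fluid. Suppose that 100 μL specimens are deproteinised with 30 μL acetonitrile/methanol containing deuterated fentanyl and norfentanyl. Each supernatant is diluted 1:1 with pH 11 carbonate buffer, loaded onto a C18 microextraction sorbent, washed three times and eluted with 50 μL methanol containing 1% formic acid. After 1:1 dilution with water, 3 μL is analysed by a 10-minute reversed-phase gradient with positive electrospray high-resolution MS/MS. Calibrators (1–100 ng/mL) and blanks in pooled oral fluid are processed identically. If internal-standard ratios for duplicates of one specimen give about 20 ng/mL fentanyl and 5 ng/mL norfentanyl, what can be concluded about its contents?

The first place either analyte could be lost is the protein pellet. Adding 30 μL of solvent to 100 μL of specimen gives only partial precipitation, and some lipophilic fentanyl may stay with protein or mucin. However, oral fluid contains little protein compared with plasma, binding is reversible, and the deuterated standards enter at this step. A serious bias would require a substantial pool of drug that never exchanges with its standard, which is unlikely.

Dilution with carbonate then lowers the organic content to roughly 12%, and the high pH leaves both amines largely uncharged, favouring retention on C18. Their amide bonds withstand brief exposure to this alkalinity, so fentanyl should neither disappear nor turn into norfentanyl. The more polar norfentanyl could partly escape during loading or the three washes, but its own deuterated standard would escape in the same proportion, as would the norfentanyl in the calibrators. Even a 50% loss would cost signal without changing the ratio. Acidified methanol protonates and releases both compounds, and anything left on the sorbent is corrected in the same way.

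The final dilution gives about 50% methanol, which keeps both dissolved, and 3 μL is too little to distort the peaks seriously. Residual matrix could suppress ionisation, but the nearly coeluting standards and matrix-matched calibrators compensate for this. Retention time and accurate-mass fragments distinguish the two analytes, and both results lie well inside the calibrated range.

With clean blanks and the usual identification criteria met, the specimen contains about 20 ng/mL fentanyl and 5 ng/mL norfentanyl. No further recovery or dilution correction is needed, because the calibrators went through the same steps. The findings support fentanyl exposure, with the metabolite consistent with systemic uptake, although they do not establish dose, timing or blood concentration.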